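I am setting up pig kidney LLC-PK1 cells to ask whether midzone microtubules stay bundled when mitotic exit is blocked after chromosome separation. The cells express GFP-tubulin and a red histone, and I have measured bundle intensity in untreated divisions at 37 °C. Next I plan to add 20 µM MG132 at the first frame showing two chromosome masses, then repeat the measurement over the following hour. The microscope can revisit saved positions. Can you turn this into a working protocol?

Your plan assumes that MG132 will act almost immediately in these cells. If it takes longer, the remaining cyclin B will be destroyed and you will measure an ordinary exit. Even human RPE1 and U2OS cells need it at onset or 1–2 minutes before, so two distinct masses may be too late a cue. Drosophila S2 cells must be dosed as a metaphase cohort, keeping those that separate about 30–60 minutes later. That range is provisional, but it shows why you should measure the timing for your own line.

1. Save the positions of many metaphase cells before adding any drug, regardless of how close to anaphase they seem.
2. Image each once, bring the dish to 20 µM MG132 and start a clock. Do not wash the drug out.
3. Revisit the positions roughly every five minutes, reserving at least two hours. Carry on even if the first cells divide normally.
4. Subtract the addition time from each cell's onset time to obtain its lead time, and plot its fate against that value.
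5. Locate the lead times that give lasting arrest, between those giving normal exit and the point when cells stop leaving metaphase. Count a cell as arrested only if its chromatids stay separated and condensed, without nuclei, well beyond the untreated exit time.
6. Set your routine accordingly. For a window near zero, watch single cells closely and dose at the very start of separation. For a later window, dose many cells and select those that fall inside it. Repeat the pilot if dose or temperature changes.
7. Challenge a separate dish with the Cdk1 inhibitor RO-3306 at 10 µM after 30–60 minutes of arrest. The cells should exit almost at once.

Review each entire movie and measure bundles only before any spindle reorganisation, since arrested cells often regain a metaphase-like arrangement. Cdk1 remains active in this state, so interpret it alongside your untreated anaphases.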